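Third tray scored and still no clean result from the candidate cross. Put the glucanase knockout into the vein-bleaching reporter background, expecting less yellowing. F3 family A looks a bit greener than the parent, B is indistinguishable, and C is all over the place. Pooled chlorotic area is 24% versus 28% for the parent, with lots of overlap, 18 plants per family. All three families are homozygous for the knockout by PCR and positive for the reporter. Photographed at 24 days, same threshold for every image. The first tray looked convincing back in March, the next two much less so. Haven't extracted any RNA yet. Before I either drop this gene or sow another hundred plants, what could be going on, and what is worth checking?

Most likely the knockout has little or no effect on this reporter, and March was chance or growing conditions. Three things could be hiding a real effect, though:

- The reporter may still be segregating, especially in C, since PCR positivity doesn't establish homozygosity. Put about 50 seeds per family on selection and keep fully resistant families.
- The reporter may be partly silenced, particularly with a SALK or GABI knockout. Compare its small RNA levels across families and parent, and check that the glucanase transcript is gone.
- Vein bleaching partly reflects phloem delivery, which can mask a cell-to-cell defect. An epidermal reporter (ATML1:amiR-SUL) may be more sensitive, since bleaching requires crossing secondary plasmodesmata into the mesophyll.

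First, replot your existing data by family and tray. If A is greener only in March, suspect conditions.

Sow again only if the seed and RNA checks pass, comparing against wild-type siblings, randomised and scored blind. If there's still no difference, consider crossing to the epidermal reporter before shelving it, or try a double mutant if a close paralogue is expressed in leaves.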